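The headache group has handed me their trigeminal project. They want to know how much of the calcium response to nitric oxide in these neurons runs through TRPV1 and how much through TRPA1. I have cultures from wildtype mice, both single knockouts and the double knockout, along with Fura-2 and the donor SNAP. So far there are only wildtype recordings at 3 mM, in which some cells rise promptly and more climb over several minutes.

Most people would count responders in each knockout and credit whatever is missing to the deleted channel. That assumes the remaining channel works normally. In dorsal root ganglion cultures, deleting TRPV1 can nearly erase the slow, TRPA1-mediated SNAP response, although blocking TRPV1 acutely spares most of it. Strong mustard oil still works, so that control would not warn me.

The evidence is thin, and labs using other agonists get different results. Many TRPV1 knockout neurons still respond to lidocaine or hemin, for example. I need to check what happens in our trigeminal cells.

1. I will apply SNAP for five minutes, plot a histogram of fold changes, and put the threshold at the first minimum after the background peak. I will split fast from slow onsets near one minute, if our latencies agree.

2. I will assign the components in wildtype cells with 1 µM BCTC for TRPV1 or 100 µM AP-18 for TRPA1, starting three minutes before SNAP.

3. I will pilot every genotype, recording amplitudes too, since counts can hide weakened responses. Finding k responders at rate p takes about k/p cells, but if the rate matches the double knockout's, more imaging may only collect background.

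4. I will compare TRPV1 deletion with blockade, which matters most. If BCTC removes the fast responses and spares the slow ones, while deletion removes both, I should suspect impaired TRPA1.

5. I will try restoring any lost response with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS to activate PKA and PLC, keeping untreated cells of the same genotype alongside. Recovery may be partial.

6. I will confirm that sensitized double knockouts stay at background with SNAP while still responding to ATP.

The group will then get separate answers about which responses TRPV1 carries and which it supports.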